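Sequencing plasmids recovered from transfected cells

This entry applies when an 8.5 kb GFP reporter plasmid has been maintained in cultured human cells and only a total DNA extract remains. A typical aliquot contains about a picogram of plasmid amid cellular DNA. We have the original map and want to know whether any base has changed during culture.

Reads from such scarce plasmid come from PCR products, whose ends are oligos. Outward-facing primers therefore conceal about 50 bases.

1. Amplify with PrimeSTAR GXL and nonoverlapping, inward-facing primers spanning about 130 bp. The short amplicon does not swamp the reaction, which also yields the whole circle plus that span.
2. Gel-purify and sequence the long band, because it contains both primer sites internally.
3. Call each site from reads extending beyond that primer's 5′ end, since these represent the internal copy.
4. Confirm mixed calls there independently, because variant recovery is untested and oligo sequence might carry over.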